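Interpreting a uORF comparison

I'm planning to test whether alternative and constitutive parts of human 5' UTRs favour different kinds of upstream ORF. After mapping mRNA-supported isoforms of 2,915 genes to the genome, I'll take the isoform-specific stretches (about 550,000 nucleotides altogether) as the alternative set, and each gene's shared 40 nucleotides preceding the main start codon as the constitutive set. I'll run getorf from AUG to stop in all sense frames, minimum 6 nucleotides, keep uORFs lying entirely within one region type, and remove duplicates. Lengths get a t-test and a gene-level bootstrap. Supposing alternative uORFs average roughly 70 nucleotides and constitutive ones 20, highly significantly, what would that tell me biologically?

The apparent message is that alternative regions favour longer uORFs. However, a uORF contained within 40 nucleotides cannot exceed 40, while your alternative sequence averages about 190 nucleotides per gene. In random sequence with equal base frequencies, a stop arrives after roughly 21 codons, or 64 nucleotides, and a 40-nucleotide window retains only the short ORFs, averaging roughly 15 to 20. Both your means are therefore near chance expectations, and bootstrapping preserves the bias.

Compare 40-nucleotide windows from both sets, or test each region against shuffled sequences of the same length and composition. As designed, the difference would tell you nothing biological, because window size alone can produce it.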